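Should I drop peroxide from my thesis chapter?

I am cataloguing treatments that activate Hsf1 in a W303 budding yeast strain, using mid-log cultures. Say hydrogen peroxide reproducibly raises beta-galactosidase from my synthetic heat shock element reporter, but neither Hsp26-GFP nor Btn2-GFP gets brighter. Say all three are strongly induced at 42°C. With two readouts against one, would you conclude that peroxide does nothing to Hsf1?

A vote won't settle this. Your heat control shows that the fusions detect heat, which does not qualify them to rule out a peroxide response. The split you describe can occur in BY4741. Other labs' results vary, and W303 needs its own test.

Grow three wild-type cultures of each reporter strain to A600 0.2–0.8. Try 3 mM hydrogen peroxide for 30 minutes, followed by another 20 minutes at 30°C. Include a second dose and a later harvest, alongside matched mocks and 20 minutes at 42°C. If you find conditions where both reporter types detect peroxide, you can reasonably ask them to agree there.

If lacZ remains alone, you still have to find out what drives it. Nobody knows why these reporters diverge. Peroxide may produce a form of Hsf1 that prefers certain elements, but other regulators or assay differences could also explain it, in which case your fusions might be right.

I would begin with target mRNA and a reporter whose heat shock elements are mutated. If the mutant induces just as well, don't attribute the signal to Hsf1. Until then, keep peroxide in the chapter as a candidate.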